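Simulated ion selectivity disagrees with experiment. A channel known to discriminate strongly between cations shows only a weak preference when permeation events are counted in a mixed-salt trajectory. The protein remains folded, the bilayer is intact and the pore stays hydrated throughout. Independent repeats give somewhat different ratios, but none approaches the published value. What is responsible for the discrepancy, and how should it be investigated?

The likeliest cause is the force field. Fixed-charge models omit polarisation and can misjudge the balance between dehydration and filter binding, especially for divalent ions. An error of 1.4 kcal/mol shifts selectivity roughly tenfold.

First rule out a mismatched comparison, which is cheaper. Published ratios usually come from reversal potentials and need not equal crossing ratios, while high voltage or salt can weaken selectivity. Where divalent ions block monovalent ones, even 200 mV can erase the simulated preference. The threshold may vary between channels, so check at about 100 mV or less. Normalise counts by bulk concentration, calculate confidence intervals, and rerun nearer experimental conditions. Sampling alone is less likely because every repeat falls short.

Then compare each ion's free energy profile using your current parameters and a charge-scaled, multisite or polarisable alternative. A substantial shift towards experiment implicates the ion model. If little changes, examine filter protonation and whether the structure represents the conducting state.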